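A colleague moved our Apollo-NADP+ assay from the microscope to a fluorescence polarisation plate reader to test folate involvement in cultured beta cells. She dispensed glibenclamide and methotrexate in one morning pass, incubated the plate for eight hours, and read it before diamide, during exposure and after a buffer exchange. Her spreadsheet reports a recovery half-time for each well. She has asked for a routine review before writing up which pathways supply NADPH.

The sensor reports free NADP+ on any instrument, so its signal depends on synthesis as well as reduction. Eight hours of methotrexate may curb synthesis by NAD kinase, concealing the loss of folate-driven reduction. This plate therefore cannot exclude folate involvement.

She should dispense twice, giving glibenclamide at time zero and methotrexate seven hours later, then read at eight hours. Her spreadsheet needs recovered anisotropy minus starting anisotropy, since the expected effect is a lower plateau at similar speed. Keeping some co-treated wells will check the timing in her cells, while the proposed mechanism needs NADP pool measurements.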